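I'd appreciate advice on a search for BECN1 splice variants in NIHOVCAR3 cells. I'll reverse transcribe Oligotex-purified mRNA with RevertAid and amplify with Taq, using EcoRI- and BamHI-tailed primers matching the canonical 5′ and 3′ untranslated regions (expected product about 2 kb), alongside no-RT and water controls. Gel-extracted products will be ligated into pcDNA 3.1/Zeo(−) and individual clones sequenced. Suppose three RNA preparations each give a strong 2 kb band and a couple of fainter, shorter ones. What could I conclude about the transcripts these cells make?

A wrong answer here would most likely be a short product reported as a splice variant when the cells never made it. Clean no-RT and water lanes exclude genomic templates and reagent contamination, but cannot reveal artefacts that depend on cDNA.

Mispriming on unrelated cDNA is one such route, and it could readily account for a faint band. To mislead, however, that product would also have to pass as BECN1 after sequencing. An unrelated insert will be obvious on alignment, so this costs a few clones without producing a false variant. Likewise, a heteroduplex migrating at an odd position will not be counted by its apparent size once clones are sequenced.

The harder case is an internal deletion made by template switching during reverse transcription or PCR, since it would contain real BECN1 sequence and could recur across preparations. Such deletions usually join short direct repeats at positions unrelated to splice sites. To imitate splicing, one would have to land precisely on exon boundaries or plausible GT–AG sites, which is unlikely. Cutting at an internal EcoRI or BamHI site would similarly be recognisable from the insert's end. Taq will introduce occasional substitutions over 2 kb, but these do not resemble exon skipping.

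The plan is therefore sound. The likeliest reading is that NIHOVCAR3 cells make predominantly full-length BECN1 mRNA among the transcripts amplified, together with some shorter splice forms. The bands alone are candidates, and each becomes an identified variant when its clones show BECN1 exons joined at proper splice sites, ideally from independent preparations. Band intensity gives only a rough guide to abundance because shorter products amplify preferentially. Transcripts lacking either primer site will not be surveyed, and whether the variants produce protein remains a separate question.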